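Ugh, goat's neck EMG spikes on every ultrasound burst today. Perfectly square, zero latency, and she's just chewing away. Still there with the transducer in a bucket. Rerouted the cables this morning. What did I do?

You most likely put the transducer drive cable next to the EMG leads. The preamp picks up the RF and rectifies it, giving you a square copy of each burst. Muscle would take milliseconds to respond, and the bucket rules out sound reaching her through the head, so this is electrical and she isn't reacting to it.

Put the cables back as they were if you can. Otherwise, run the drive cable and EMG leads down opposite sides of her, at least 30 cm apart, crossing only at right angles. Twist each electrode pair together, keep it short, and uncoil any spare cable. Move the trigger line away too, since it can leak a square pulse of its own.

The next suspect is a ground or shield you loosened. Reseat her ground and reference electrodes, check that impedances are low and similar, and tighten the coax connectors with the drive off. If you also moved power plugs, you may have made a ground loop. Restore the old outlets or run the EMG on battery, but don't lift a safety earth.

To tell these apart, leave the transducer firing in the bucket and move the drive cable while watching the trace. If the spike changes size, it's routing. If not, switch the RF amplifier off and keep the trigger running. A surviving spike points to the trigger line or crosstalk in the digitizer, while one that vanishes points to the RF side, so check grounds and try another coax.

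If a little remains, add clip-on ferrites and an RF low-pass filter ahead of the preamp, because filtering afterwards won't undo rectification. For today's data, blank each burst plus a few milliseconds of recovery and treat sham trials identically. Later responses should be usable if the amplifier didn't saturate for long.

Once it's clean, check that a head turn still gives good EMG, then tape the cables down and photograph the layout.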